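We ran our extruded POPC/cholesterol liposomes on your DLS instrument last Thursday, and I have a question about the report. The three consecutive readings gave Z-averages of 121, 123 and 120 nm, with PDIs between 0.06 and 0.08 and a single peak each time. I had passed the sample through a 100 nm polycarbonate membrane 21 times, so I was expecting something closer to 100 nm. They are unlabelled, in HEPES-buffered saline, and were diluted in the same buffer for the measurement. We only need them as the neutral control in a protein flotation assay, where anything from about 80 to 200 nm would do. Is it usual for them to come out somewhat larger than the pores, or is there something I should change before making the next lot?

Yes, that is entirely usual, and there is nothing to change. POPC/cholesterol liposomes extruded through 100 nm pores commonly measure about 110 to 140 nm. Vesicles deform as they pass through, so they can emerge slightly larger than the pores, and the Z-average is intensity-weighted, which favours the larger ones.

Your three readings agree closely, and a single peak with a PDI below 0.1 indicates a narrow distribution. At about 121 nm, they are comfortably within your range, so go ahead with the flotation assay and make the next lot the same way. Keep them at 4 °C, avoid freezing, and aim to use them within about a week.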